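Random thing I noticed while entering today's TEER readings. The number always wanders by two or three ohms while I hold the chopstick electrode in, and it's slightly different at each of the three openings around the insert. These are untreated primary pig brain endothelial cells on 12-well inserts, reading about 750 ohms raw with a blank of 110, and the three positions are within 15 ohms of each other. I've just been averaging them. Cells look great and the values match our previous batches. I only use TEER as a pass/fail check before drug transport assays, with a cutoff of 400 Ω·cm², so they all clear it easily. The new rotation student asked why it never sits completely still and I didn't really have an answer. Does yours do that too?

Yes, that's normal for chopstick electrodes, and two or three ohms out of 750 is a very steady reading. The meter measures the whole current path through the medium as well as the cells, so tiny hand movements change the number by altering the depth, angle and spacing of the tips. The plate cooling outside the incubator adds a little drift. The three openings differ because chopsticks don't pass current evenly across the membrane, so each position samples it slightly differently.

Averaging them is the right thing to do. Assuming standard 1.12 cm² inserts, you're at about 717 Ω·cm² after subtracting the blank, and your spread is only about 17 Ω·cm², so it has no bearing on a cutoff of 400. Carry on as you are. If the student would like to see the effect, have them gently tilt the electrode in the blank insert, where the number will move with no cells there at all.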